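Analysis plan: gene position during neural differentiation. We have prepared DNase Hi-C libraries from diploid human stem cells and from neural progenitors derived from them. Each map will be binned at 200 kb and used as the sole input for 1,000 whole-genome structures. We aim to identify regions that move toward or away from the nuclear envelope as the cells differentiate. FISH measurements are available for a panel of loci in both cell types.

Retain interchromosomal contacts down to a probability of about 0.002 in both cell types, setting the intrachromosomal cutoff separately. A contact at that level occupies only 1,000 × 0.002 = 2 structures, but there are enough such contacts to govern chromosome placement. Ending at 0.01, or even 0.008, would distort the radial positions we intend to compare.

Contacts will enter in batches of decreasing probability. For each batch, we will alternate contact assignment and coordinate optimization until convergence. We will compare radial profiles and A/B segregation over the final batches and over independent runs. If profiles differ more between batches than between runs, they still depend on the cutoff. A low violation count will not be grounds for stopping, since it covers only included contacts.

Support for 0.002 is limited to noise-free simulations with one modeling program. We will therefore treat one population as truth, simulate its map and rebuild it in triplicate at several cutoffs, adopting one that recovers the known profiles. FISH will be withheld for validation.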